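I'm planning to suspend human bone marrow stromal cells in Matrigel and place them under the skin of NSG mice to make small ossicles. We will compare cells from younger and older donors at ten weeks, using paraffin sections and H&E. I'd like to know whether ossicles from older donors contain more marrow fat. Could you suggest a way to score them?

Counting clear holes on H&E is customary, but may count spaces that aren't fat. Rat periosteal organoid grafts in Matrigel contain lookalike vacuoles negative for perilipin and Oil Red O, so check your ossicles too. Leftover gel is the likely but unproven explanation, and missed lipid remains possible.

Before embedding, reserve part of each fixed ossicle for frozen sections, away from ethanol and xylene, which extract lipid. Run both stains on adjacent sections beside identically processed fatty marrow, using an antibody that recognizes human and mouse perilipin. Score vacuoles with positive rims and lipid as adipocytes.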